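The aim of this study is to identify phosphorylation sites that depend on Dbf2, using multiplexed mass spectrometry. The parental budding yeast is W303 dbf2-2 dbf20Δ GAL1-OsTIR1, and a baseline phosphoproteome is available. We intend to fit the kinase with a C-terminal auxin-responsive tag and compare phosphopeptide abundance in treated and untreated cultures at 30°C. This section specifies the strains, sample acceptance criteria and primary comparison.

Build every strain on a sequence-verified CDC14-TAB6-1 background, and add 3×miniAID only afterward. Tagging the parent directly would yield no valid samples, since either one or three repeats kill dbf2-2 dbf20Δ cells without any induction. Survivors could carry unknown suppressors. The dominant bypass eases Cdc14 release from the nucleolus, sustaining the tagged strain while leaving it sensitive to induced degradation.

Clones will be selected at 25°C and accepted if they retain the dbf2-2 mutations, grow on YPD and on 2% raffinose with 1% galactose, and stop proliferating when 0.1–0.25 mM auxin is added to the latter. A western time course at 30°C will fix the harvest time.

For each site, the primary effect will be log2(auxin/vehicle) in tagged cells minus the same quantity in untagged bypass cells, all in galactose medium. The existing baseline will be excluded because deregulated Cdc14 can itself shift phosphorylation. Budding, DNA content and lysis will be recorded to match stages, as depleted cells may rebud. Conclusions will apply to the bypass background.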